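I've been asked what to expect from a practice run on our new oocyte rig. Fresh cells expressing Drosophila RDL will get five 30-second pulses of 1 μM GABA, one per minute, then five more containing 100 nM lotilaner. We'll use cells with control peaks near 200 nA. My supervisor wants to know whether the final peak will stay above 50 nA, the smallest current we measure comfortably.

I'm predicting a single reading taken minutes after a trigger, and anything that flares and subsides in between will be invisible. In simulated digestion of a lipid formulation, for instance, aqueous drug can plunge and then partly recover, so that the last sample understates the dip. My run probably has a hidden phase too, since lotilaner arriving with low GABA lifts the first peak to about 130% of control before inhibiting later ones.

That would mislead me if I used the last pulse to describe the onset. But the last pulse is itself the thing I've been asked about, and block is partial and steady from the second pulse through the fifth, at about 70% of control. I'll predict roughly 140 nA, well above our limit, and read the final peak as planned.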